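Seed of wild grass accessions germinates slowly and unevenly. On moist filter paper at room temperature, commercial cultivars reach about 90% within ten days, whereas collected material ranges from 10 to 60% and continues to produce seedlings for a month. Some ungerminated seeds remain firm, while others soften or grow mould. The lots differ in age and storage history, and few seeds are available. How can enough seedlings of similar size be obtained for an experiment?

I would chill the seed to break dormancy, sow more than you need, and select seedlings by germination date. The firm seeds are probably dormant, while the soft, mouldy ones are mostly dead or empty, so expect old lots to improve less than fresh ones.

First remove empty florets by pressing gently or viewing over a light box. Put the filled seed on paper moistened with 0.2% potassium nitrate and keep it at 4 to 5 °C for seven days, or two to three weeks for strongly dormant lots. Then move it to about 25 °C for eight hours in light and 15 °C for sixteen in darkness, rewetting with water. This suits most temperate grasses, whereas warm season species generally prefer 30/20 °C. Space the seeds well and remove mouldy ones promptly. For badly affected lots, use 1% sodium hypochlorite for five minutes beforehand and rinse thoroughly.

If seeds are still firm after two weeks in the warm, remove the husks and nick the coat away from the embryo. With so few seeds, this handwork is usually worthwhile. Gibberellic acid at 250 to 500 mg/L is the next option, although it can make seedlings leggy. Tetrazolium staining of a few leftovers will show whether they are alive, but destroys them.

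To even up size, check daily and transfer each seed to moist paper at about 4 °C as soon as its root appears. Most temperate grasses will wait there for a week or two while the rest catch up. Plant them together, aiming for 30 to 50% spare, and start the cultivars about a week later. Match plants by leaf stage and block any remaining differences, since keeping only the fastest germinators can bias an accession.

If you are studying flowering, remember that prolonged chilling can partly vernalize seedlings, so use staggered sowings as blocks instead. For the poorest lots, grow whatever survives and divide it into equal tillers if perennial, or multiply fresh seed.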